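How would you find out whether a hamster can hibernate? You might give it cold, short days and plenty to eat, and see nothing for six weeks. In Syrian hamsters, food shortage is a strong trigger. Reduce the ration after cold acclimation, and an ability that seemed absent appears much sooner.

Now ask whether a mouse pup will seek its mother. On spotless bedding it may simply freeze, probably because the place is unfamiliar. Mix in some bedding from its own cage and it is more likely to set off. Both experimenters, with good intentions, left out the condition that lets the answer show.

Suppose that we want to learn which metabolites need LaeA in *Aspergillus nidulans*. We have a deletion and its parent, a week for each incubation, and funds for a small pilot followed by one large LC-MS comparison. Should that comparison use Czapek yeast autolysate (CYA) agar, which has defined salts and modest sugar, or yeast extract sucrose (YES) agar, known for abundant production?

Notice that one option is attractive because it is so generous. Generosity can remove the very circumstance in which a factor counts. Think of YES as the full food bowl or the spotless cage, and of dependence on LaeA as the behaviour you are waiting to see. You might collect splendid peaks from both strains and wrongly declare those pathways independent. Animals cannot tell us fungal mechanisms, of course, only what to suspect.

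But we know that in *Aspergillus niger*, YES bypasses the LaeA requirement for asperrubrol, atromentin and JBIR86. CYA reveals it and sacrifices little coverage. So provisionally choose CYA. Because yours is another species, spend the pilot on both strains and both media, at 25 °C in darkness. Check that the parent makes your compounds on CYA, and commit to it if it exposes losses that YES conceals.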